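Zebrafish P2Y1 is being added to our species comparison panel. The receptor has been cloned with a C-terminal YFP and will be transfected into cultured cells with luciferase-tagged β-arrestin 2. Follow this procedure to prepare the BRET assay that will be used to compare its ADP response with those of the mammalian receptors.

1. Keep arrestin DNA low and fixed while diluting receptor DNA a thousandfold, to well below 1:1, with empty vector as filler. The customary receptor excess lets constitutively active P2Y1 recruit arrestin unprompted, masking agonists. The fish receptor needs its own check.

2. Measure acceptor/donor emission with vehicle, saturating ADP and an inverse agonist at every dose. A high baseline that responds only downward indicates excess receptor.

3. Adopt the dose with the largest reproducible ADP-minus-vehicle increase, because it leaves arrestin available for recruitment.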